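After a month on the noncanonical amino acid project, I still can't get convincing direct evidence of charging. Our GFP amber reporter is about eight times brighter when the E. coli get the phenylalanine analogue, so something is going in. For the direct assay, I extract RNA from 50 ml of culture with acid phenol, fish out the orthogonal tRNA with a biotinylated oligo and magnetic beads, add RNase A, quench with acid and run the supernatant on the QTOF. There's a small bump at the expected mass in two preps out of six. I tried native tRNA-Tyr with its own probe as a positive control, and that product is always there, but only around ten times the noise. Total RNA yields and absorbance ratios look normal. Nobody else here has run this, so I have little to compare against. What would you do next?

My best bet is that the aminoacyl ester is hydrolysing during capture. Your weak tyrosine control suggests a general recovery problem, so optimize on that first. Warm hybridization at neutral pH can strip much of the amino acid within minutes.

Harvest quickly, extract cold, and keep capture and washes near pH 5, with the briefest heating that works. Digest in ammonium acetate at pH 5 for about 15 minutes at room temperature, add formic acid to 1% and inject promptly.

Check your bead amount too. Surplus beads in a small digest can cost much of the signal, possibly by hindering digestion. Start with a rated oligo capacity about 1.25 times your probe amount. The best amount may vary with bead type, so also try half and double that on one split prep.

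To locate the loss, digest equal portions of total RNA directly and after mock hybridization, then compare tyrosyl-adenosine. A drop implicates hydrolysis. If it holds up, poor capture or release is next likeliest, so check input, unbound and bound fractions by northern, then adjust the probe amount or target site if needed. If capture is good, scale up to 250 ml without adding beads beyond what the probe needs, digest in about 20 µl and use targeted MS/MS, looking for the adenine fragment at m/z 136.06.

If only the orthogonal product stays weak, suspect low charging. Keep the analogue present through harvest and include a culture without it. Search for phenylalanyl-adenosine too, which would reveal mischarging in the captured tRNA.

As a fallback, look for the analogue product in direct digests with and without the orthogonal tRNA. Intact mass of purified GFP would independently confirm incorporation.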